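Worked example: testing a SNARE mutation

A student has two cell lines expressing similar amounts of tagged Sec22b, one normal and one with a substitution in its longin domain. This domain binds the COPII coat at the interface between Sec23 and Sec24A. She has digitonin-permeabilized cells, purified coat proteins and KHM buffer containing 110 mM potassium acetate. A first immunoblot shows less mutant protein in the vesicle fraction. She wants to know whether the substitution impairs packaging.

The usual approach is to compare packaging in standard acetate buffer, and its flaw is that acetate can occupy the arginine cluster of the Sec24 B site. When an experiment probes that pocket, as with carboxylate-bearing export signals or 4-phenylbutyrate, the buffer may compete with the ligand. Chloride should then replace acetate in the reaction, final wash, protein stocks and salt controls.

Here, however, Sec22b binds a separate surface, and no B-site ligand is being tested. Acetate supports routine budding, and both cell lines will meet the same buffer. The student should keep her KHM and proceed as follows.

1. Wash and resuspend both sets of permeabilized cells in KHM, and measure their protein content.
2. For each 100 µL reaction, combine cells containing 25 µg protein with 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system.
3. Add 2 µg Sar1, 2 µg Sec23/24A and 4 µg Sec13/31. For each line, also prepare a reaction without coat proteins.
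4. Incubate for 10 minutes at 37°C and then chill. The short incubation limits contamination from post-ER membranes.
5. Remove the donor membranes at medium speed, and collect vesicles from the supernatant by ultracentrifugation.
6. Blot vesicles and a known fraction of the input for the tag, an unrelated cargo such as ERGIC-53, and ribophorin I. Ribophorin I should stay with the donor membranes.
7. Subtract the signal released without coat, and divide by input to obtain packaging efficiency. Divide the mutant/normal ratio for tagged Sec22b by the same ratio for the unrelated cargo to allow for differences in vesicle yield.

A corrected ratio that stays well below one in independent preparations supports the ordinary conclusion that the substitution impairs packaging. If both cargoes fall together, the student should look for a general difference in budding between the membrane preparations.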